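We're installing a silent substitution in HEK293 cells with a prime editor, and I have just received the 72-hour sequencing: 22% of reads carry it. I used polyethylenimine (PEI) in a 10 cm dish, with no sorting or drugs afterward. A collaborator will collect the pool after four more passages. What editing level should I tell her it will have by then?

Most people would quote 22%, or slightly more to allow for lingering editor. Tell her instead that it will probably be lower. Your edited cells likely absorbed the most transfection mixture, and their neighbors outgrow them while they struggle. Roughly, p becomes p/[p + (1 − p)2^d] after d missed doublings, so missing just one gives 12%.

Neither the mechanism nor the magnitude is firmly established. Sequence a sample every three days, and give her the value at which it steadies.

Don't read a drop as harm from the substitution. To test that, sort single cells, let them grow out, and genotype them. Blend edited cells half and half with unedited siblings, and also with parental cells. Twelve days without drift would implicate the transfection.

If she needs more, repeat with a low-toxicity reagent chosen for its late yield. Failing that, integrate the editor and guide with piggyBac and maintain selection. Choose CAG to drive the editor, as CMV can disappoint after integration. Should editing stay poor a week in, examine editor expression before reworking the guide.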